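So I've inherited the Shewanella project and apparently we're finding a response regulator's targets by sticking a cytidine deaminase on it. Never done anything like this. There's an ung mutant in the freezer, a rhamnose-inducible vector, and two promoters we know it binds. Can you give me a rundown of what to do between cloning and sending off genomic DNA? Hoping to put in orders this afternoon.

Move the sequenced fusion, a deaminase-only control and empty vector into the verified ung mutant, usually by conjugation from E. coli WM3064. Grow three colonies of each in LB at 30°C, saving uninduced pellets.

Pilot 0, 0.1, 1 and 5 mM rhamnose from an OD600 of about 1, diluting fivefold into fresh inducing medium every 12 hours. Save pellets at 4, 8, 24 and 48 hours, since editing can peak and then fall, probably because edited cells get outgrown. Include the regulator's activating signal if known, since binding often requires phosphorylation. Sanger sequence both promoters and an unbound region, then extract DNA from the dose and time with the clearest fusion-specific editing. Request at least 100-fold coverage, more for weak editing, and include the parent strain.

Today, order L-rhamnose, your antibiotic, diaminopimelic acid for WM3064, primers for roughly 500 bp amplicons, a genomic DNA kit, RNase A and Qubit reagents. Add Taq, because many proofreading polymerases stall at uracil.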